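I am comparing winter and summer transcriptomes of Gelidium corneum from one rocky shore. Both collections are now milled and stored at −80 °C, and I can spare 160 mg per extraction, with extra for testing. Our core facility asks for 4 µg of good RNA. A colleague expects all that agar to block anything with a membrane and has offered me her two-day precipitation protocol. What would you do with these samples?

I would use a silica column despite the agar. With Gelidium, immediate guanidine lysis and column binding should give upwards of four times the RNA of CTAB and lithium chloride, and usually better integrity. Prolonged processing appears to lose more than it protects. Save that approach for browns, which are rich in phenolics and alginate.

Prepare 8 M guanidine hydrochloride with 20 mM MES and 20 mM EDTA. Add 0.5 mL before the powder thaws, vortex for a minute, and centrifuge at room temperature for five minutes at 15,000 g. Match the clear liquid's volume with absolute ethanol, mix, and apply it to an RNA column. Use one-minute spins at 8,000 g for loading, a sodium acetate rinse (3 M, 400 µL) and two ethanol rinses (70%, 500 µL each). Remove residual ethanol at 13,000 g for five minutes, collect in 20 µL of water, and treat with DNase.

This advice has a narrow base and season may matter, so test each collection in triplicate. Aim for 28S/18S of 1.0 or above and absorbance ratios near 2, distrusting the latter below roughly 80 ng/µL.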